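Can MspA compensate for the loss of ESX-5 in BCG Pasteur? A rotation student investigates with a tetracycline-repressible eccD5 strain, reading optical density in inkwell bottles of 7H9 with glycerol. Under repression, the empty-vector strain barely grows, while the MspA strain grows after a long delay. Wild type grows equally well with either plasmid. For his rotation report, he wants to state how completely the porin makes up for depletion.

**1. Most people would call this partial rescue, or retry without copper because MspA is known to admit it. Why are both inadequate?**

The zinc in 7H9, about 3.5 µM, can inhibit a porin-expressing ESX-5 knockdown by itself, as can the copper. Both must go before rescue can be judged, whereas the usual iron is tolerated. Wild type is a misleading control, since it can be unaffected when the conditional strain is sensitive even without repression.

**2. How should he repeat the experiment?**

He should combine, per litre, 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. Copper, zinc, iron, albumin enrichment and Tween stay out. Growth will be slower and final densities lower, so comparisons belong within one medium. If growth is too weak, he first restores 40 mg/L ferric ammonium citrate.

He runs both backgrounds with each plasmid, repressed and unrepressed, matching antibiotics because kanamycin can chelate copper. After pre-depleting the repressed cultures for three days with 100 ng/mL anhydrotetracycline, he washes all cultures, inoculates at OD600 0.01 and renews the drug weekly. Parallel bottles receive each metal singly at its 7H9 concentration. These matter because the evidence comes from one M. tuberculosis strain, and BCG may differ.

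**3. What would establish complete rescue?**

The repressed MspA strain must match the unrepressed controls, the repressed empty-vector strain must stay inhibited, and bottles lacking glycerol must show no growth. An immunoblot should confirm continued EccD5 depletion, and the lipid PDIM must be retained, since its loss also raises permeability. If the unrepressed MspA strain trails its empty-vector partner, he should suspect metals before concluding anything. Very late growth may reflect adaptation or suppressors.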